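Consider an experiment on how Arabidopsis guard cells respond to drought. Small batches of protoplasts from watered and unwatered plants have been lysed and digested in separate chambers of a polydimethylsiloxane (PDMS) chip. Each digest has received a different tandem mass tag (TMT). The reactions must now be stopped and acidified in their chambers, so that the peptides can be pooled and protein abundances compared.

Standard protocols use hydroxylamine followed by formic acid, but inside PDMS this sequence can darken channels and produce bubbles that displace sample. Quench with Tris, whose primary amine consumes leftover tag. Add one third of the reaction volume of 200 mM Tris, pH 8, giving 50 mM. Shake for one hour, because chambers mix slowly, then add an equal volume of 10% formic acid to reach 5%. The evidence is qualitative and limited to one platform, so confirm that a blank chip stays clear after acidification.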